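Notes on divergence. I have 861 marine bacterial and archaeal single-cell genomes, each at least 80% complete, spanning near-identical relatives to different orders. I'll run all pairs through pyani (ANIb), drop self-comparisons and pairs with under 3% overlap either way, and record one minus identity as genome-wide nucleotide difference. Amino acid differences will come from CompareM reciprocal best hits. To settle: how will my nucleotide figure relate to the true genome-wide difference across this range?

ANIb cuts each genome into fragments of about 1 kb and averages identity only over those that align adequately. The question is therefore whether the aligned fragments represent the genome. For close relatives, nearly all shared sequence aligns. Incompleteness is a small concern, since two genomes that are each 80% complete still share roughly 64% of their common sequence, sampled largely without regard to divergence.

Selection by the aligner matters much more. As identity falls towards 70%, BLASTN increasingly misses fragments or aligns too little of them to count. Fast-evolving genes drop out first, leaving ribosomal and other conserved genes. A pair passing the 3% cutoff may have 97% of its sequence unmeasured, and the surviving fraction was selected for similarity. Repeated substitutions at the same site, especially synonymous positions, hide further change if the intended quantity is substitutions per site.

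The nucleotide figure should therefore track the true difference in shared sequence well up to roughly 10%, underestimate it increasingly by about 20%, and flatten at roughly 25 to 35%. Different families and orders will look much alike, and the most distant pairs may disappear through the overlap filter. CompareM differences will keep rising beyond that point, so a bend in the plot of one against the other will be partly a measurement artefact. Aligned fraction should be reported with every value, and low-coverage values treated as lower bounds. Distant pairs are better compared using amino acid distances or protein-guided codon alignments of orthologues.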